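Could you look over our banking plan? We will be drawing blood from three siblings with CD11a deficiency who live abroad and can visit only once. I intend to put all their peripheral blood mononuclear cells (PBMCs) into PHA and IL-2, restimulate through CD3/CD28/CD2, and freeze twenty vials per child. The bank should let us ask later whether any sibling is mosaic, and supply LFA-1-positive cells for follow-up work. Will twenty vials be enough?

Freeze most of each child's PBMCs uncultured, and start lines from the remainder. Lines grown your way have no detectable surface LFA-1 even when the donor carries revertants, so no number of those vials could rule out mosaicism.

For that question, thaw uncultured cells, stain for CD11a and T cell subset markers, and sequence *ITGAL* directly from sorted positives. In a mosaic child, expect memory T cells amounting to roughly 1–3% of PBMCs.

Reserve another vial to test growth. Revertants seem not to proliferate with PHA or CD3/CD28, though that rests on anecdote. Stimulate dye-labeled, unsorted PBMCs for five days, staining CD11a only on a day-0 aliquot and at harvest. If positive cells dilute the dye, sorting them onto feeders is worth trying, with no assurance of success.

Your lines will still be useful, because deficient cells grow normally and can be repaired with CRISPR-Cas9 and a donor template. Bank uncultured cells for the mosaicism work, and plan on corrected lines for your supply of LFA-1-positive cells.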